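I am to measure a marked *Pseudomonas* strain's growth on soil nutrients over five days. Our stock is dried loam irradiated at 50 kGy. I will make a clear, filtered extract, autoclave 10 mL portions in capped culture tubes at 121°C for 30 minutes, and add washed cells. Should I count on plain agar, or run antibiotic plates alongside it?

Counting every colony means trusting that everything else is dead. That trust fails when a treatment leaves a small remainder which then gets amplified. Irradiated soil is a candidate, since *Deinococcus* can survive heavy doses in dry soil and could regrow after wetting, passing for growth of my strain.

For that to happen, though, survivors must reach the culture alive. My cells will grow in a small volume of clear liquid, autoclaved in its final tube. That is routine medium sterilization, with no soil clumps to shelter anything, and radiation tolerance won't protect *Deinococcus* from it. Whatever lives in the stock jar has no route into my counts.

I'll use plain agar with normal aseptic technique, counting at inoculation and daily afterwards. A second set of plates would add nothing useful.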